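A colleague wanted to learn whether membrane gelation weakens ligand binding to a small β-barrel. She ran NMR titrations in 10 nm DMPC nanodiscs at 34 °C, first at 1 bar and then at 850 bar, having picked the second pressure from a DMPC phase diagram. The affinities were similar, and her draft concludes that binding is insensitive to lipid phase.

Both titrations probably took place in fluid lipid. One embedded protein can postpone gelation by roughly 600–650 bar, equivalent to lowering the melting point by 10 °C. Simulations suggest its nearest two lipid shells stay disordered even afterward. The corrected midpoint is about 60 × (34 − 25) + 625, or nearly 1200 bar. She should repeat near 25 °C, titrating on both sides of the transition. Because this offset comes from a single system, she must first locate the inflection in her loaded discs' acyl-chain proton intensity against pressure.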